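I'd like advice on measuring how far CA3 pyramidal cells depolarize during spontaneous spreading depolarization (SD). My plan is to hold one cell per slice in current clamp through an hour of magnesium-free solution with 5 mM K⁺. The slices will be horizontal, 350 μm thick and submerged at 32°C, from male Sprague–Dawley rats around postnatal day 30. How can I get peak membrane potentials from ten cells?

Most people would work on seal stability and patch more cells, but your slices are unlikely to supply the event. Such rats give seizure-like discharges and little or no SD, even with perfusion on both sides.

Slices from three- to five-week-old C57BL/6 mice develop SD within the hour about 80% of the time with flow above and below, versus about 20% with flow above alone. Expect one event, unpredictably timed. Move to mice and dual flow, patch before removing magnesium, and allow thirteen slices plus extras for lost seals.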